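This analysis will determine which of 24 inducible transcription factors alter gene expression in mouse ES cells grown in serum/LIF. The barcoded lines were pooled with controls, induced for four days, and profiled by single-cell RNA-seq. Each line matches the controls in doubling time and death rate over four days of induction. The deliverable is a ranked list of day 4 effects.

A hasty ranking would credit factors for their own forced expression, so we will remove the 24 screened genes first.

We also considered whether the harvest day could bias the list. That happens when potent factors drive cells out of pluripotency within a day, after which those cells divide less, die more, and become scarce in the pool. Such screens need a main harvest near 24 hours. Here, every induced line grows and survives like the controls for the whole experiment, so waiting does not selectively remove any of them. We will analyze the day 4 sample as collected.

We will compute about 50 principal components and find each cell's distance, d, from the control centroid. Its score will be (d − mean)/SD, using the mean and SD of the control distances. Each factor will be tested against controls with a Mann–Whitney test, and those with adjusted P < 0.01 will be ranked by median score. The final table will include cell counts and the direction of change in pluripotency and lineage genes.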